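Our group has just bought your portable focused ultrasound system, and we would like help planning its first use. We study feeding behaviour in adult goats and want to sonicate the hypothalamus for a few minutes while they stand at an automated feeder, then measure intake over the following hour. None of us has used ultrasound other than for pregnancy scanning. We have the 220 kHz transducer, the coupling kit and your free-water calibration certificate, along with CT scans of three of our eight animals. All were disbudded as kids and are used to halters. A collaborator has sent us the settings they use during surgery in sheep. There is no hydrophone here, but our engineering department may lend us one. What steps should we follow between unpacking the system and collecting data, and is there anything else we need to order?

Start with the skull. Check your CTs for frontal sinus and disbudding scars along the beam path, because air blocks ultrasound. Scan the other five goats too, ideally with positioning markers.

Borrow the hydrophone, confirm it is calibrated at 220 kHz, and check output against our certificate. Then measure through a degassed goat skull and simulate each animal's pressure and heating, including the skull base. Don't copy the sheep settings, which may assume removed bone. Awake sheep may tolerate only about a third of the intensity used under anaesthesia, and goats could be similar.

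Order clippers, gel, a tank with positioner, a degasser, a thermocouple and custom head mounts, and arrange an oscilloscope and ultrasound training.

With ethical approval, habituate the goats for about two weeks, then pilot two at low exposure with your vet. Test every goat for ten seconds, lowering intensity until there is no head shaking or startling, since disturbance could itself reduce intake. Finally, run a randomised crossover with sound-matched shams and an off-target control at each goat's tolerated intensity.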